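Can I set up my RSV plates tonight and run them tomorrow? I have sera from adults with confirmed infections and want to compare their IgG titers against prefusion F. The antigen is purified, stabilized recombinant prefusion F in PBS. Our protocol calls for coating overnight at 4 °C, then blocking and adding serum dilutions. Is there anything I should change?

Most people would coat overnight in the refrigerator, and that is the right choice here. Cold becomes a concern when the antigen is unfixed virions of an RSV clinical isolate. Those can lose much of their prefusion signal during a day at 4 °C while total F looks normal, so they are best coated briefly at about 20 °C unless known to tolerate chilling. Your antigen is a stabilized recombinant protein, with no virions involved. Seal the plates, refrigerate them as your protocol directs, and run the sera tomorrow with your normal controls.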